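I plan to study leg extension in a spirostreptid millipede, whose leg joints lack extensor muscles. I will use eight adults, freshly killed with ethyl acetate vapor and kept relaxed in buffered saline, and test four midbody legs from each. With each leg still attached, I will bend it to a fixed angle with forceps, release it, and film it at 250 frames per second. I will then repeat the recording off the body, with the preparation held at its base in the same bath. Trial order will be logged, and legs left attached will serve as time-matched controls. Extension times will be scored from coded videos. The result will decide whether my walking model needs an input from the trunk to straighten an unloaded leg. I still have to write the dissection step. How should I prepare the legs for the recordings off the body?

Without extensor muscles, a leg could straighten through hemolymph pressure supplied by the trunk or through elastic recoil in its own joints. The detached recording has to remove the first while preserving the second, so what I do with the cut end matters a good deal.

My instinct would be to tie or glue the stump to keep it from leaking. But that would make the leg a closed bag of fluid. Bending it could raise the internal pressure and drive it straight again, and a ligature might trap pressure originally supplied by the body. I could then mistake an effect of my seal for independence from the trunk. So I will leave the stump unsealed, since the bath already prevents drying. That does not guarantee a leg free of pressure, however. If the passage through the coxa is narrow, bending could still squeeze the fluid inside and drive the joints open on release. This is a third possible mechanism, and on film it could look just like elastic recoil.

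Do I need to tell those two apart? I would if I were assigning a stiffness to the joint membranes, but the only decision here is whether to include an input from the trunk. Both mechanisms belong to the leg, and detaching it removes the trunk whichever one operates.

I will therefore cut each leg free at the body wall with fine scissors, keep the coxa intact, hold it gently at the base and record promptly. If extension stays comparable to that of the attached controls, I will model unloaded extension without a trunk input and leave the mechanism within the leg unspecified.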